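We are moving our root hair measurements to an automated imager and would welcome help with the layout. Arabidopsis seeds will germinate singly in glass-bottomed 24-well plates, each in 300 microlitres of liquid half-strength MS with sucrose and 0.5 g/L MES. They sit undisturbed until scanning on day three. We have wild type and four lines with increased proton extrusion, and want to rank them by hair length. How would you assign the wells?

Divide each genotype's wells between your present medium and one containing 10 mM MES, which is 1.95 g/L of the anhydrous form. A small, unchanged volume collects acid just as agar does. At 0.5 g/L MES, your strongest proton exporters could lower the pH enough to stunt their own hairs and land at the bottom of the ranking. Extra replicates would not correct that.

Bring both media to pH 5.7 with KOH, and consider topping up potassium in the weaker one to match. Randomise all ten combinations within every plate, and use enough plates for several hundred hairs per combination. Scan at equal age and count each well as one replicate.

Report each line's difference from wild type separately for the two media, with a test of the genotype-by-buffer interaction. A line that trails only in weak buffer is probably being held back by its own acid.

Finally, measure well pH after scanning. The 10 mM figure comes from agar work, so if it drifts, try more MES and confirm that wild type tolerates it.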